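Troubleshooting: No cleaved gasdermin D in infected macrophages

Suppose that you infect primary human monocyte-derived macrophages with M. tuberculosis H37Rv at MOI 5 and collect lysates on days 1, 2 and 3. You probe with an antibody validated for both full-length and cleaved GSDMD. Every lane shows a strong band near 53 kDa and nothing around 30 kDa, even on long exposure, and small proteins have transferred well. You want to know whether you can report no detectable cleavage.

Assessment: You can. Primary human monocyte-derived macrophages show no detectable GSDMD cleavage over three days of M. tuberculosis infection, so this is the expected blot.

When more work is needed: Mycobacteria-infected THP-1 cells give a pair of GSDMD bands at 30–32 kDa, of which only the upper matches the pore-forming fragment. Because two different antibodies see both, those bands must be assigned against an LPS plus nigericin lysate on the same gel. Your lanes have no signal in that region, so there is no fragment to assign and no risk of measuring the wrong one.

Action: Show the blot from the full-length protein down past 30 kDa, with its loading control. Give the cell type, MOI, harvest times and antibody in the legend. Keep the claim to cleavage, since this blot does not measure whether or how the cells die. Then write that no GSDMD cleavage was detectable in these lysates on days 1 to 3, and move on to the next experiment.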